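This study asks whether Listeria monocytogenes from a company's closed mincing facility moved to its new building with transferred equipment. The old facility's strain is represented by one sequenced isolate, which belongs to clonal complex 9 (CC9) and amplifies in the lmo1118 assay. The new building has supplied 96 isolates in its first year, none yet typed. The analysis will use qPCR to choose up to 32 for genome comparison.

Selection will exclude only isolates positively identified as another CC. Keeping just lmo1118 positives could miss the transfer, since a single clone can contain both carriers and non-carriers of that gene.

Lacking site history, we will test negatives for CCs common in meat processing. We will calibrate cycle threshold limits in house, using typed controls at matching DNA concentrations, and accept only signals within the early true-positive cluster. Sequencing places will be reserved for everything still unidentified and confirmed as L. monocytogenes, with the balance going to CC9 positives. Relatedness will be judged genome-wide, irrespective of the marker.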